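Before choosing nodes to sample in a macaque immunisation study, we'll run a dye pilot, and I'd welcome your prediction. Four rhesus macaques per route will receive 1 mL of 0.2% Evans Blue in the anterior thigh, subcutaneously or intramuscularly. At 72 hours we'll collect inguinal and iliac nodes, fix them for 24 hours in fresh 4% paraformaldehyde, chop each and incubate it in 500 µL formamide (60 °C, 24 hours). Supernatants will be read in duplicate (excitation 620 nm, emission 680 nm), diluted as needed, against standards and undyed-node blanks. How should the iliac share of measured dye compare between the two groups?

Evans Blue binds albumin and follows local lymph drainage. Subcutaneous tissue of the anterior thigh drains mainly to the inguinal nodes, with some dye passing onward, whereas muscle drains through deep vessels that largely bypass the superficial inguinal nodes and reach the iliac chain.

Fixed nodes might release different fractions of their dye depending on load, but erasing this contrast would require heavily stained nodes to yield about as little as faint ones. That is implausible with identical chopping and a day in excess hot formamide, and modest recovery differences would preserve the ordering.

Expect variation between animals, but a higher iliac share after intramuscular injection, with subcutaneous dye weighted towards the inguinal nodes.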